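Psychologists who want to measure exploration offer people two options and count how often they choose the less valuable one. Then the rewards are swapped, and the poorer option is now the old favourite. Someone who keeps choosing it from sheer habit earns a splendid exploration score. Two things feed one number, and we read it as though only one did.

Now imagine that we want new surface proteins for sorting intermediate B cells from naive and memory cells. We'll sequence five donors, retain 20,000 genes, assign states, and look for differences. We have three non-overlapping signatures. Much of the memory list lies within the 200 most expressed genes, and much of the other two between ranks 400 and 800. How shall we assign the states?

Notice that the signatures differ in a second respect, how strongly their genes are expressed overall. If that also feeds the number, one candidate begins ahead before any evidence is counted.

You have to know the software to see which. Scanpy's `score_genes` subtracts controls drawn from 25 expression bins. The highest, our top 800 genes, spans an enormous range, so its upper third or so comes out too high and the rest too low. Abundance lifts the memory score as habit lifts exploration. Keeping the lists separate won't stop that offset from merging related states, and the intermediate cells we wanted could vanish into the memory group.

Start, therefore, with Adjusted Neighborhood Scoring. Pool the five donors and line up the genes by mean log-normalized expression. Drop markers in the top 50, which can't be matched. For each signature, take its genes out of the line, and slide a 100-gene window along to find the closest average for each marker. Subtract those controls in each cell, average over markers, and label by the highest score.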